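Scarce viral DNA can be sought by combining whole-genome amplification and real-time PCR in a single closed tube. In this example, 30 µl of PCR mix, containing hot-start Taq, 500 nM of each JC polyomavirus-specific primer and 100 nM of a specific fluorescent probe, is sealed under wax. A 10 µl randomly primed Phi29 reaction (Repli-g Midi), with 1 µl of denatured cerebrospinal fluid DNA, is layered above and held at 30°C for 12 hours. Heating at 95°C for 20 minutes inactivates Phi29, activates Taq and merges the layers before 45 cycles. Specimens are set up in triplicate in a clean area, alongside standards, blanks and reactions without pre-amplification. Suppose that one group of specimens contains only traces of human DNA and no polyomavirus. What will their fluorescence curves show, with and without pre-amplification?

I'll begin with what Phi29 does when there is almost nothing to copy. Over 12 hours it will amplify the human traces and may also make primer-derived products, so these tubes could enter PCR holding micrograms of DNA. With an intercalating dye, that would give a large signal. Here, though, a rising curve requires the specific probe to bind a product that accumulates cycle after cycle.

Could that mass of DNA supply such a product by chance? It would need two workable primer sites, correctly oriented and close together, with a probe site between them. Some mispriming is plausible, but that whole combination is very unlikely, and leftover random hexamers anneal poorly at PCR temperatures. Nonspecific products should therefore stay essentially invisible.

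I also wonder whether Phi29's proofreading exonuclease could digest the probe. It would need appreciable contact while still active, but the wax separates them throughout the long incubation, and the enzyme dies quickly at about the temperatures that melt the wax. Any brief exposure would at most raise the starting fluorescence, without producing exponential growth.

That leaves contamination, since pre-amplification could turn a stray viral molecule into a convincing positive. However, setup is in a clean area and the tubes are never opened between stages, which removes the main opportunity for carryover. I would expect any such event to be sporadic, showing up as an isolated replicate or a positive blank.

I expect these specimens to give flat baseline curves, with no threshold crossing through 45 cycles, both with and without pre-amplification. The pre-amplified tubes may have a slightly different baseline level or drift, but they should resemble the blanks, while the positive standards give sigmoidal curves.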